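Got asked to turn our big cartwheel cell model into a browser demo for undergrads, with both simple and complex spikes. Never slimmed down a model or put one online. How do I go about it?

I'd build a one- or two-compartment version, run it in plain JavaScript and host it free on GitHub Pages. It will run on each student's device, with no server to maintain.

First, save the big model's responses to several current steps that show simple and complex spikes. These are your targets, and for teaching, matching the patterns is enough.

Do the slimming in your current simulator. Start with a soma and one lumped dendrite, reusing the existing channel equations and preserving each region's total capacitance and conductances. Fold the axon's channels into the soma. Match resting potential and input resistance, then remove channels one at a time to see which matter. Expect to keep fast sodium, delayed rectifier potassium, the calcium currents driving complex spikes, and calcium-activated potassium currents with their calcium pool. If you lose a spike type, sweep the coupling between compartments and the balance of calcium and potassium conductances before adding a third compartment. Lumping may leave an excitable dendrite too close to the soma, so if you need that third compartment, try a long, thin, active one between them and tune its length against both spike types. Choose settings well inside a working region so that small slider movements don't break it.

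Next, port the equations. Use exponential updates for the gates and an implicit voltage update, starting at 0.025 ms, and check that halving the step changes little. Overlay the result on your simulator's trace, looking first for unit errors if they disagree. Draw on a canvas using requestAnimationFrame, advancing 1 to 2 ms of model time per frame so students can see the spikelets.

Keep the controls to injected current, one calcium conductance and one potassium conductance, plus pause, reset and a preset for each spike type. Try it on a phone and with a couple of students before class.

If you only have a few days, precompute a grid of traces from the full model and let the sliders select among them. That needs no reduction and is the better choice whenever students will only vary two or three settings.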